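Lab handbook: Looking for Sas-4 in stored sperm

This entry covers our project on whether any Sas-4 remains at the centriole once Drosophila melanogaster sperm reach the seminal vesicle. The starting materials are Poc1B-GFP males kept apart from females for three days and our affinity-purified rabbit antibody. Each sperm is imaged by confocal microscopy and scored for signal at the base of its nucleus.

1. Select an anti-rabbit VHH nanobody or chicken IgY conjugate. This is the decisive choice, because most goat and donkey IgG secondaries stain the very site being scored, even with the primary omitted.
2. Reserve mature sperm for a secondary-only slide. Spermatocytes and early spermatids can give false reassurance, and too few VHH and IgY products have been examined to trust a new one unchecked.
3. Prepare another slide with matched nonimmune rabbit IgG, because the primary could also bind nonspecifically.
4. Fix squashes in methanol, block with BSA, apply primary where appropriate, and wash. Add the conjugate overnight at 4 °C, treating all slides alike so that they are comparable.
5. Wash three times for five minutes in PBS with 0.1% Triton X-100, then three times in PBS, to remove unbound reagent. Counterstain DNA and mount.
6. Image everything at the same settings, and score only when control nuclear bases are empty. Overlap with Poc1B-GFP is insufficient, since the false signal can overlap it too.
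7. Confirm positives with fluorescently tagged Sas-4, which needs no antibody.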